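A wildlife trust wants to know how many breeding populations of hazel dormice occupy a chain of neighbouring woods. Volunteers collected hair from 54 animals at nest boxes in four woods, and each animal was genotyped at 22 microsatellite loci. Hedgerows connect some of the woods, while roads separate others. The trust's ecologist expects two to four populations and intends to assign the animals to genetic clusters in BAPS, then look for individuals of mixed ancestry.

Differences in genotype arise when animals breed mostly within their own patch, so that allele frequencies drift apart over generations. BAPS searches for the partition of individuals that best accounts for these differences and scores each candidate by its log marginal likelihood (logML).

The user supplies a maximum number of clusters, K, which also limits how finely the sample is divided at the start. With roughly a thousand individuals or more, a modest maximum creates large starting groups, in which a small, weakly differentiated population can remain buried. Such datasets call for checking the score against a clustering of whole sites, and often for a maximum in the hundreds.

Here there are only 54 animals. A maximum of 20 already allows starting groups of two or three, so the ordinary procedure is appropriate.

1. Check the genotypes for scoring errors, and remove repeat samples from the same animal. Identify close relatives, since a litter can form a cluster of its own.
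2. Choose clustering of individuals and set the maximum comfortably above the expected number. Twenty is ample.
3. Run about ten replicates, because the search is stochastic.
4. Keep the partition with the highest logML. Confirm that it recurs among the replicates and has fewer clusters than the maximum.
5. Compare any close alternatives. Under a uniform prior, the posterior odds of partition A over partition B are exp(logML_A − logML_B).
6. Map the clusters onto the woods, and estimate admixture from the chosen partition.
7. Report the maximum, the number of runs, the best score and the assignments.

A repeatable answer below the maximum can be accepted in the usual way. Very slight differences between woods may be undetectable with so few dormice, and resolving them would require more animals or more loci.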